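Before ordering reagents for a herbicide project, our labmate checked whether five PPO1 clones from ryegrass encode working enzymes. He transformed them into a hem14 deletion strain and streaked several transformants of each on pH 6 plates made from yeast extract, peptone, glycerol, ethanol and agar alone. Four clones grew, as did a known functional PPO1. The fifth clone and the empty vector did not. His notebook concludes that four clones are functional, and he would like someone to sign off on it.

The conclusion is sound. This strain needs PPO activity to grow on glycerol and ethanol, the empty vector shows that it has no useful activity of its own, and the known gene shows that the plates support a rescued strain.

A single medium would deserve scrutiny if he were interpreting growth in the presence of an inhibitor. Herbicides can need very high doses in yeast, often hundreds of times their enzyme IC50, and each has its own response to pH. Susceptible clones can then pass for resistant ones. His plates contain no herbicide, however, and his claim concerns only function. Adding a second pH or a dose series would do nothing for that claim.

He can proceed in the normal way by confirming that independent transformants agree, photographing the streaks beside both controls, and freezing stocks of the four rescued strains. The fifth should be recorded as failing to complement. He should check its insert and expression before calling the enzyme inactive, because a protein that is never made also leaves an empty streak.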